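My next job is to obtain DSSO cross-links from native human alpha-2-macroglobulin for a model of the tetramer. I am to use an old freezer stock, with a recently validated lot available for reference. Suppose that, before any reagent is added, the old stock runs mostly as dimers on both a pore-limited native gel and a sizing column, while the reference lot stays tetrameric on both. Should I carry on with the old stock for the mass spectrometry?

There is one circumstance in which I would look past dimers on this gel. Native alpha-2-macroglobulin that has been treated with DSSO partly splits there, although it remains mostly tetrameric in solution. A size-exclusion run then yields an intact peak worth digesting.

Here the dimers would be present before DSSO ever touched the protein, and the column would agree with the gel. The reference lot holding together under the same conditions points to the stock itself. So the plain reading is correct: the preparation is mostly dissociated. Cross-linking it would largely describe loose halves, and I could not count on the reagent to put them back together properly.

Getting sound starting material is the main task, so I will work in this order:

1. I will label the old stock as unsuitable for tetramer work and file both sets of traces with it. I do not need to learn what damaged it before moving on.
2. I will take protein from the validated lot, or obtain a fresh preparation and confirm that it is tetrameric before treatment.
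3. In amine-free buffer, I will react 0.42 µM protein with 420 µM DSSO for one hour at room temperature and quench with 50 mM Tris-HCl. A second portion will receive only solvent.
4. I will pass both, at equal concentrations, over Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4.
5. Provided the control is intact and enough treated tetramer elutes, I will collect that peak, omit its shoulders and digest it.

Adjusting the DSSO dose on the old stock would only use up time, since the fault precedes the reaction. I will replace the preparation.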